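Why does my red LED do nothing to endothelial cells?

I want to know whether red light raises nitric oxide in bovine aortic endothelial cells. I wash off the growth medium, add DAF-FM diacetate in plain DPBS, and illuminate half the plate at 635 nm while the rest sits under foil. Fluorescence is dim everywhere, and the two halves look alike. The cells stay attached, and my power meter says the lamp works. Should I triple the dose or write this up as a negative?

A negative written now would blame the cells for something your buffer may have caused. Plain DPBS contains no fuel, and the respiratory substrate present during exposure can decide whether red light changes the nitric oxide (NO) signal and which way it goes.

As rough starting expectations, look for a 15% rise with pyruvate, no change without substrate, and a fall of up to about 20% with succinate. The last two also give much dimmer shams, so your plate calls for pyruvate before it calls for more light.

1. Make DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate, and keep the cells in it during illumination at 37°C. Don't assume glucose or arginine will do the same job.
2. Run that beside your plain DPBS and any other fuel you intend to use. Give every buffer its own foil-covered shams on the same plate.
3. Start at 0.8 mW/cm² for 60 minutes, which delivers 2.88 J/cm².
4. Read at once and then repeatedly for several hours. The gap from sham may dip within 15 minutes and return near 90. Because the dye accumulates signal, use slopes for production rates.
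5. Calculate 100 × (exposed − sham)/sham for each buffer and time. Show raw fluorescence too, since dim shams inflate percentages.
6. Confirm that an NO scavenger suppresses any response and that illuminated dye without cells doesn't reproduce it.
7. Only then vary the dose, changing duration at fixed irradiance. The response may level off around 3 J/cm². Take your predicted direction and sample size from the buffer you will actually use.

These expectations rest on one retinal pigment epithelial line, one wavelength and one probe, and the mechanism is unproven. Your side-by-side plate will tell you whether endothelial cells behave similarly.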